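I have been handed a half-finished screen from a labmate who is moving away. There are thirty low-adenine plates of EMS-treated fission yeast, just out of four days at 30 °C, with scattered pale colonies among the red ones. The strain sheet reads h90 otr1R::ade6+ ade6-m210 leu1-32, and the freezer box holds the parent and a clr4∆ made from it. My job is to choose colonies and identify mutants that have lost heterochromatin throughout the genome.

I should pick the palest colonies, from faint pink to white, in the ordinary way. That choice goes wrong in ade6-DN/N strains, where clr4∆ stays distinctly pink and whiter colonies can be chaperone or transcription mutants. My sheet says ade6-m210, so full loss should look nearly white, and I have no reason to move toward darker pinks.

First, I will wake up the parent and clr4∆ and grow them on the same medium for four days at 30 °C. Labs have not all seen the same colors, so I want to see for myself that one is red and the other very pale.

Second, I will pick the faint pink and white colonies and restreak them between those controls, keeping the ones that stay pale. Several kinds of mutant share that appearance with this allele, so I cannot yet say how many will be real hits.

Third, I will look at growth on rich medium, including at a raised temperature. Markedly slow or temperature-sensitive isolates go to the back of the queue, as that behavior suggests a chaperone defect. I will not rank by vigor without adenine, which can favor those same mutants.

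Fourth, I will run RT-qPCR. The reporter transcript will tell me whether each pale isolate is truly desilenced or simply fails to make pigment. The tlh transcript will sort the desilenced ones, because it rises strongly with general heterochromatin loss and stays largely silent in RNAi and chaperone mutants.

Fifth, I will do H3K9me2 ChIP at native dg repeats and tlh, relative to act1, with both controls included. I want isolates that reach background at both sites. RNAi mutants should keep roughly a third to a half of the dg signal and retain the mark at tlh. ChIP at the reporter alone would not separate them, since both classes lose the mark there.

I can streak the controls this afternoon.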